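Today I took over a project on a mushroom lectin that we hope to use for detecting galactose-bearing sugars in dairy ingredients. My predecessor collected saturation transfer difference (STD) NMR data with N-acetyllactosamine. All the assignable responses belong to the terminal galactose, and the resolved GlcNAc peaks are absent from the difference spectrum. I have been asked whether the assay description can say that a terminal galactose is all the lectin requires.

So far, the lectin has only been offered galactose with GlcNAc attached. That neighbour could be helping invisibly, since hydroxyl contacts are not directly detected in D2O and its resolved protons may sit far from the protein. I don't know how likely that is here, but I can find out by removing it and by changing the linkage.

I need matched tubes of the β1,4 parent, its β1,3 isomer lacto-N-biose, and methyl β-galactoside. I'll use 30 µM lectin, 2 mM sugar and 2 s saturation at 288 K, calculate (Ioff − Ion)/Ioff, and leave crowded peaks undetermined.

Three positives would support the description, though affinities might differ. If the parent alone responds, GlcNAc and its linkage probably count. If just the galactoside fails, I suspect extra contacts available in both isomers. If just lacto-N-biose fails, I suspect a clash.

Before signing off, I'll measure affinities independently. A blank means only that I detected no binding at 2 mM, and very slow release could also produce one.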